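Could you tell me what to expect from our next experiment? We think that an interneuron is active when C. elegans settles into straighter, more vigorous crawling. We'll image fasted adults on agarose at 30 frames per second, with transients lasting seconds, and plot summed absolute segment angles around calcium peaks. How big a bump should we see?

People often fret about time resolution, but your frame rate is ample for such transients. Look instead at what gets added together. A response confined to one part of a mixture fades when the remainder fails to follow. Gene editing of an injected plasmid looks feeble in whole zebrafish embryos, probably because untouched cytoplasmic copies are counted with edited nuclear ones.

Your remainder may actually subtract. If you're right, undulation will grow while turning shrinks, so expect a small bump or none, and a temptation to abandon a correct idea.

Those modes generally tend to oppose each other in total bending, and signed or phase analyses may not recover the change. Take the first two eigenworms, the leading principal components of wild-type posture, and rebuild undulation from them. Treat the leftover angles as turning. Average each mode's summed absolute angles around peaks, using forward movement only. On your hypothesis, the undulation curve should rise and the turning curve should dip.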